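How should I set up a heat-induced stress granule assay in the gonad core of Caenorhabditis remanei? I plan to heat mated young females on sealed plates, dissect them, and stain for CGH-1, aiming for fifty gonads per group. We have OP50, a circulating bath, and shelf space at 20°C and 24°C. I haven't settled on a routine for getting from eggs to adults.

The part you've left open is everything that happens before the challenge. Days spent under one set of conditions can establish a physiological state that lasts through the measurement, without making anything look unhealthy.

People who grow B16F10 melanoma cells know this problem. Cultures that have been crowded form tumours poorly despite excellent viability, probably because the cells have become more mature and slower growing.

Your choice of shelf could matter as their crowding does. The specific warning comes from C. elegans, where rearing at 24°C nearly abolishes large heat-induced core granules, while oocyte granules and heat-shock reporter induction look normal. The evidence is limited and the mechanism unknown, so I only suspect it in your species. If it does apply, you could wrongly decide that C. remanei cores don't respond.

Start with the C. elegans rule and raise the animals at 20°C, fed from hatching. Pick mid-L4s, keep them with males for 18–20 hours at 20°C, try three hours at 31°C, and dissect immediately, with unheated controls. In the pilot, also heat stage-matched siblings raised at 24°C, scoring cores and oocytes separately. If the effect carries over, large core granules should be much commoner in the 20°C group.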